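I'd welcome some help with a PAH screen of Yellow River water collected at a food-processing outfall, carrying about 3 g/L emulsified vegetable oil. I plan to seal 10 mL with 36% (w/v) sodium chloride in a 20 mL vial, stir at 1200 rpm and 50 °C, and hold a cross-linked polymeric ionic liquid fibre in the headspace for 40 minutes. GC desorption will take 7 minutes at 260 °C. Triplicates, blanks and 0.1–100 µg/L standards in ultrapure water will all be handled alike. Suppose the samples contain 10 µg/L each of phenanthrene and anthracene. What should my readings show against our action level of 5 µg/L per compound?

Let's start with what the GC peak measures: the PAH that reached the fibre through the headspace. That supply depends on the freely dissolved concentration, so our standards only apply if a similar fraction is free in the sample.

Ordinary river organic matter would usually bind only a modest share of these three-ring compounds, but here we also have 30 mg of oil in each vial. Both PAHs have oil-water partition coefficients of roughly 30,000, and the oil occupies about 0.3% of the volume. Multiplying gives about 100 parts in oil for each part in water. We need only a twofold suppression to take 10 µg/L down to the action level, and we have something nearer a hundredfold.

Can the conditions rescue us? Warming helps somewhat, and stirring speeds transfer, but neither removes the oil as a reservoir. Salt drives PAHs out of water, which helps the standards reach the fibre, but in the sample it drives them mainly into the oil. Headspace sampling keeps triglycerides off the coating, and any competition from volatile food compounds is probably secondary and would also lower the response.

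What would uncontaminated water look like? It would give tiny or absent peaks, much like our contaminated sample. Blanks would be clean, standards linear and triplicates consistent, so none would warn us.

We should therefore expect readings far below 5 µg/L, roughly a few tenths of a µg/L or less and possibly under the lowest standard. That is a false pass for water containing twice the action level. We should add deuterated phenanthrene and anthracene and let them equilibrate with the oil before extraction for GC-MS, or use standard additions to the actual sample. If the remaining signal is too weak, we should solvent-extract the whole sample and remove the lipid before GC, confirming recovery with a spiked outfall sample.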